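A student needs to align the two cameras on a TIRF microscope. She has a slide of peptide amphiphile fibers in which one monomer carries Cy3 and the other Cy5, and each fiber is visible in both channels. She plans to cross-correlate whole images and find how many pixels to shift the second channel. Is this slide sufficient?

A cross-correlation peak has a height, reflecting how alike two images are, and a position, giving their displacement.

**When does dye assignment matter?** It matters when height is read as mixing. In cationic peptide amphiphile fibers, swapping Cy3 and Cy5 changes the correlation's mean and distribution, so image rankings need both assignments.

**Does that apply here?** No. She uses only the position, which comes from the same fibers appearing in both cameras.

**What should she do?** She should use this slide, locate the peak and shift the second channel back by that offset.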